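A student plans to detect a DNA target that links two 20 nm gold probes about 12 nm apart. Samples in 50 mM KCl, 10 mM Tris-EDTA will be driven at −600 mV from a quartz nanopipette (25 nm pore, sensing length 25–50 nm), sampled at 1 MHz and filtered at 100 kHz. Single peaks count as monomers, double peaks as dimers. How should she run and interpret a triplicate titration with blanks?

The main thing to check is whether a dimer will look double. Its particle centres are about 32 nm apart, comparable to your sensing length, so expect two overlapping peaks with a dip between them. The dip will be shallower in pipettes near the 50 nm end, so confirm it in each with a target-positive sample. The filter's rise time is roughly 3 µs, which would erase the dip only if the peaks arrived within about 10 µs of each other, and that same check would reveal this.

Two free monomers could also arrive together, but even at 100 events per second and a 100 µs window, that affects only about 1% of events. Nonspecific sticking should be modest for DNA-coated gold in 50 mM KCl, and your blanks measure both contributions.

The plan is sound. Hold the probe concentration, ratio and hybridisation time constant, and prepare three independent series with no-target and noncomplementary DNA blanks. Span target concentrations from well below to around the probe concentration. Run blanks first, then increasing concentrations, discarding stretches with clogging or baseline drift. Fix the peak criteria beforehand and collect roughly a thousand events per sample, then plot doubles as a fraction of all events. Expect mostly single peaks in blanks and a rising double fraction with target. Set detection at the blank mean plus three standard deviations, and quantify on the rising portion only, since excess target eventually occupies the two probes separately and reduces bridging.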